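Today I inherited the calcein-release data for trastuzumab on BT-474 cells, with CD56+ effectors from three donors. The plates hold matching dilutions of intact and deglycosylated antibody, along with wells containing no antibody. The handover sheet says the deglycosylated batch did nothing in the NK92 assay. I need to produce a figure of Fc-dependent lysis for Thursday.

Ordinarily I would subtract the deglycosylated wells, but that could remove real Fc-dependent killing. Primary cells are much more sensitive than NK92 cells, so this batch might behave like a roughly 200-fold weaker antibody and reach about 40% of the parent's lysis by 1 µg/ml. I will instead subtract each donor's no-antibody lysis from both series and plot the deglycosylated material as its own dose-response curve. I will call it silent only at doses where it matches that donor's baseline.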